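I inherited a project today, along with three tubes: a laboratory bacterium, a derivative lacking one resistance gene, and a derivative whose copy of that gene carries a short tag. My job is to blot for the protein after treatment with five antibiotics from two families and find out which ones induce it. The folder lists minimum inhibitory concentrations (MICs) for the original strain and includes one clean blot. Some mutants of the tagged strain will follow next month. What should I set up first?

Drugs that share a binding site need not be affected alike when the resistance protein is tagged. Resistance to one can survive untouched while resistance to its neighbour drops severalfold. I don't know how common that is, so picking one drug per family would leave me guessing about the other three.

That means I need all three strains on all five drugs, read together. I'll use doubling concentrations spanning the knockout's MIC to double the original strain's.

Dividing the original MIC by the tagged MIC tells me what the tag costs. Dividing the tagged MIC by the knockout's tells me what protection remains. If a gap is only one well, I'll see whether it repeats.

Would a fourfold cost sink the project? It wouldn't if plenty of protection remains on every drug, since I'm only following induction. Near-knockout values would send me back to cloning.

My doses must then come from the tagged strain's numbers, because with that cost, a quarter of the folder's MIC would already block growth. I'll pair blots with growth curves across each drug's series. Next month's mutants also get compared with the tagged strain, as they share its handicap.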